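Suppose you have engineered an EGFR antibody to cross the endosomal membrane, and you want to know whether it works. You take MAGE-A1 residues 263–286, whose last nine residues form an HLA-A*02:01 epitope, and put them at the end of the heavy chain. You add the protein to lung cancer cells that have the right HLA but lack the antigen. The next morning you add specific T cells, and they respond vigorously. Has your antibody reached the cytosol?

You can't tell yet. Ask yourselves which step in this experiment requires the cytosol. Normally it is the proteasome's cut at the epitope's C-terminus, and you did that job for it when you placed the stop codon. An epitope with that end finished can settle into MHC-I on the outside of the cell, antibody and all. Most of your response could arise that way. Controls can warn you, but only a new construct will fix it.

So bury the epitope in its own native sequence. Keep those fifteen upstream residues, because a minimal epitope straight after a glycine-serine linker may never be presented. Then, and this is the change that matters most, carry on for thirteen to sixteen residues downstream, to about 299–302. Why so many? One extra residue is enough to block surface loading, but you need about seven before the cell can present the epitope, probably because the proteasome handles shorter tails badly.

Now, those numbers come from one epitope on one antibody platform, and the mechanism is inferred, so make several lengths. Give each to cells for three hours at four degrees, and to other cells for eighteen hours at thirty-seven. Use 0.2 to 1 micromolar for T cells, or around 4 micromolar for peptide–MHC staining. Your winner is silent in the cold and strongest in the warm.

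Finally, trace its path. Disable the carrier's escape function, and you should get background. The same goes for EGFR-negative cells with the correct HLA. Knock out the peptide transporter TAP, and presentation should fall substantially. Inhibit the proteasome, ERAP1 or ER-to-Golgi transport, and activation should all but vanish, although pulsed minimal peptide should still work. If it only partly falls, suspect a mixture of routes. Measure interferon-gamma in those wells, because the drugs can kill cells themselves. When all that holds, you can say your cargo reached the cytosol.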